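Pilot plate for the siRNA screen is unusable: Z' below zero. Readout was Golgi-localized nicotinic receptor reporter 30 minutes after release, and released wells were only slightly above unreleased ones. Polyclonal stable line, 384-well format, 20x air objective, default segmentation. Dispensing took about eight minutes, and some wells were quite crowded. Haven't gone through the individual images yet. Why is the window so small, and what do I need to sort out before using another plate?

Most likely, 30 minutes is too early, since nicotinic receptors assemble and exit the ER inefficiently. First, inspect a dozen images per condition with the masks overlaid.

- If released cells still look reticular, test 0 to 180 minutes with fresh ligand.
- If only some respond, sort or clone modest expressers.
- If masks catch ER or neighbours, segment on a Golgi marker and seed for 60% confluence.
- If unreleased cells show Golgi signal, retention is leaking. Lower expression or, for RUSH, deplete biotin.
- If signal follows dispensing order, fix in the same order and at the same pace.

Optimise in a few wells, then require Z' near 0.5 from interleaved, control-siRNA-transfected wells on two days. If the window stays small, switch to surface staining at a later time.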